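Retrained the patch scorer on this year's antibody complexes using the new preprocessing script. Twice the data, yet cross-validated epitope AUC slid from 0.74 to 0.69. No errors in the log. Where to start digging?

Start with the new preprocessing script. Run the old complexes through it and retrain with the original folds, settings and seed. If 0.74 falls to about 0.69, the script is responsible. If it holds, look at the added data and the splits.

I would check these in order:

1. Labels may have shifted or changed meaning. Compare both scripts' outputs for the same complexes, including residue counts, positive counts and the amino acid at each labelled position. Insertion codes, missing residues and mmCIF author versus label numbering can all misalign labels silently. Join on chain, residue number and insertion code, assert that the amino acids match, and confirm the contact cutoff and antigen chain selection.

2. Features may be calculated differently. Plot old against new values for each one. Pay particular attention to accessibility, since leaving the antibody attached makes epitopes look buried. Remove it first, and use the same assembly and scaling as before.

3. The script may now drop buried residues. In evaluation, that removes easy negatives. In a log-odds background, it removes the surface versus core contrast that gives summed propensities much of their power, and an exposure term may not fully replace it. If you use such a table and evaluate all residues, restore buried ones to the background and refit.

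4. The new complexes may be harder or noisier. Score them with the old model, using the old preprocessing, and split the results by antigen family and resolution. If poor structures account for the loss, try a cutoff of about 3.5 Å. If one antigen appears repeatedly with different antibodies, merge its footprints and downweight the copies, since they otherwise give contradictory labels.

5. The old score may have been optimistic. If the new script groups or removes duplicates more strictly, you may simply have lost some leakage. Cluster antigens at about 30% sequence identity and evaluate both versions with whole clusters held out.

Before spending days on this, repeat the cross-validation with five different grouped splits and bootstrap over antigen clusters, because 0.05 can be within the noise for a small set. If nothing turns up, compare both models on one test set unrelated to either training set. Should the new model match or beat the old one there, keep it, as the cross-validation probably just got harder.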